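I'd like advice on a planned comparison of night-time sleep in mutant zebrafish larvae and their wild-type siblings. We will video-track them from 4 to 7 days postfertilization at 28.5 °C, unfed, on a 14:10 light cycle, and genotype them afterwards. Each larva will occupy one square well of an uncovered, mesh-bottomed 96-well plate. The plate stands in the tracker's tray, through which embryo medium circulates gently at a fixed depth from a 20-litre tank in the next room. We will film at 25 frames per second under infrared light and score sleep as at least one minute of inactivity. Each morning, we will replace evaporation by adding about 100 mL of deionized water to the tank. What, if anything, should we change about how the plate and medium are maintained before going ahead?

The main worry with an uncovered plate over several days is evaporation, which can concentrate salts, lower the water level and affect edge wells most. Your wells, however, connect through the mesh to circulating medium at a fixed depth, so they cannot dry down or concentrate independently. Losing 100 mL from 20,000 mL changes salt concentration by only about 0.5% between top-ups, and deionized water is the right replacement because the salts stay behind.

Could the top-up itself disturb sleep? It happens in the morning, in another room, and is diluted in the tank before reaching the larvae, so a meaningful mechanical, thermal or osmotic stimulus at night is implausible. Waste accumulation and oxygen depletion are similarly unlikely with at most 96 unfed larvae in that circulating volume. Leaving the plate uncovered also avoids condensation that could obscure tracking.

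Could flow move a sleeping larva and make it look awake, hiding a real difference? Strong currents or ripples could, but gentle circulation through mesh at constant depth gives little reason to expect that. A remote tank could also allow cooling along the tubing, but you specify 28.5 °C for the larvae, and the siblings share the same medium. Because you genotype afterwards, any small positional differences should fall across genotypes by chance.

Yolk reserves will be running low by day 7, which may influence sleep in both groups. That is part of the conditions under which you are comparing them, and adding food would introduce variable intake and moving particles.

I would change nothing about how you maintain the plate and medium. I expect stable conditions throughout the recording, and I am confident that this routine is unlikely to create or conceal a night-time sleep difference between the genotypes.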